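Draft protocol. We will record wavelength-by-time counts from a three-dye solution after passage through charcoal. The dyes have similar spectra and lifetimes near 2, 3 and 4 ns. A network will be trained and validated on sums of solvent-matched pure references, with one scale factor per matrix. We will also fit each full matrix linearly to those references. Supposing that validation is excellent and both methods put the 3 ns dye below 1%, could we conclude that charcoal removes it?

Comments. All three supports for that conclusion stand on the same references, added together. A defect in a shared foundation appears in every result and looks like corroboration. In conventional optical scans of the eye, intact collagen can appear as a gap in every viewing plane, because each view is blind to the same polarization.

Your network and linear fit are two such views. Both retain small spectral differences, and probably interpret a real mixture's departures from the sums as composition. A dye present at around 10% can read as almost absent, while synthetic validation notices nothing. You could credit charcoal with a removal that never occurred.

Equalizing channel heights is the better default here, though its record is short. Please revise as follows.

1. Sum the concentration-corrected references before scaling channels.
2. Remove dim channels with one fixed mask.
3. Scale each remaining decay to its own peak, in training data and samples, and retrain.
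4. Measure real mixtures containing 0%, 5% and 10% of the 3 ns dye. Claim removal only down to the level that you can distinguish from zero.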